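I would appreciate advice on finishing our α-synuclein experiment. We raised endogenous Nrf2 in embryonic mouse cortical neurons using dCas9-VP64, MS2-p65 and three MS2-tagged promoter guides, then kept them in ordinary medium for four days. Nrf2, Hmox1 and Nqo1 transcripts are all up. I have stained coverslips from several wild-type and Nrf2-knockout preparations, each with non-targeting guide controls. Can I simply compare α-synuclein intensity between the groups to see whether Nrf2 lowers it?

Yes, go ahead with that comparison. It can mislead when Nrf2 is driven by a chemical such as tBHQ, which stresses cortical neurons and may thereby mask a fall in α-synuclein. You activated the gene through its promoter and kept the cells in ordinary medium, so there is no chemical activator to vet or replace.

Image all coverslips with the same settings, and outline the neurons while blinded to group. Subtract background, calculate α-synuclein intensity per neuron, and average within each condition and preparation. Use the independent preparations as your replicates.

For each genotype, estimate the difference between promoter guides and non-targeting guides, with a confidence interval. Then test whether that difference depends on genotype. A reduction in wild-type neurons that is lost in the knockouts supports an effect of Nrf2. Four days is about long enough to see one, and your transcripts show that the pathway responded.

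Describe the outcome as α-synuclein burden in cultured cortical neurons, since staining does not tell you how quickly the protein is degraded.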